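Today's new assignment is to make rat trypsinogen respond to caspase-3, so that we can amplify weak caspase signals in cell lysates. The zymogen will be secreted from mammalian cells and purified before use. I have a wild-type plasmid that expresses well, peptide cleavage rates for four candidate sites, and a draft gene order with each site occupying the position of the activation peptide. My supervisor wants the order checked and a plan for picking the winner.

I should keep the full native propeptide and add each caspase site immediately after it. The order will therefore specify signal peptide, acidic propeptide, caspase site, mature trypsin, and a C-terminal purification tag. Caspase cleavage has to land exactly before the first mature residue.

The draft is tempting because the old activation peptide seems redundant. However, omitting that acidic stretch can depress expression and cost severalfold in activity after activation. I could end up rejecting a good site because of its surroundings. Keeping the stretch adds nothing to the activated enzyme, since the new cut discards it.

I will order the draft versions too, as controls. The benefit is known only for trypsin and granzyme B with a single prostate-specific antigen site in a single host, and its mechanism is unsettled. Parallel transfections will let me measure it here. For each protein I want two separate numbers, the amount recovered and the activity per milligram. Where both are poor, I will question the scaffold before the site, because a milligram of protein need not be a milligram of activatable zymogen.

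Next comes timing. I will incubate each protein with caspase-3 or buffer, take samples for at least a day, and adopt the time at which activation levels off. Substrate titrations at that point will give Km and Vmax. My score for each site will be Vmax with caspase divided by Vmax without it, and I expect Km to move little.

Before naming a winner, I need a western blot showing loss of the propeptide and N-terminal sequencing showing the correct new end.

Lysates bring other proteases, so I will try the likely ones individually. I cannot count on leftover caspase-site residues to keep trypsin silent after an upstream cut. Enterokinase remains a route to activation, which rules out material such as duodenal lysates.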